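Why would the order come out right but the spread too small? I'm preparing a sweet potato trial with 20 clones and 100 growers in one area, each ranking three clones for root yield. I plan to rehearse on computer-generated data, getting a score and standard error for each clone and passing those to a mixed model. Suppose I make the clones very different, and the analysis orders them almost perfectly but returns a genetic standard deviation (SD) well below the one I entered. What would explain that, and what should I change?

That is a known behavior of this two-stage analysis in simulated trials like yours. When genetic SD is around twice residual SD or greater and replication is limited, the estimate tends to be low. Wider gaps improve the order while making the clone means less precise. You have only 15 replicates per clone, and at about ten or fewer you could see outright fitting failures too.

The cause is not settled. The likeliest account is that clones which almost always win or lose get huge variances, so precision weighting nearly ignores the entries furthest from the middle. The spread could also vanish earlier, since a large gap and a very large gap give almost identical rankings. Extra replication helps in either case.

Here is how to choose your design:

1. Set residual SD to 1 and choose several genetic SDs, such as 1, 2, 3 and 5. Go well beyond any estimate you have from ranks, since it may already be low.
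2. Generate at least 30 datasets per setting, using your actual allocation of clones to growers.
3. Analyze each dataset twice, once as yields and once as within-farm ranks. Put the estimates on the same scale and count the failed fits.
4. Keep the design if both versions recover the true SD and seldom fail. If both miss, reexamine the design and the analysis.
5. If only the ranks come up short or often fail, add growers, weigh the roots or report just the order. This outcome exposes the problem but cannot tell you which explanation is right.

Swapping a Thurstonian model for Plackett-Luce will not rescue the estimate, because both show the shortfall on a common scale.

For a ratio below two, plan on about 30 replicates per clone, which means 200 growers. Above two, you may need over 100 replicates. If you must stay with 100 growers, have them weigh the roots.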